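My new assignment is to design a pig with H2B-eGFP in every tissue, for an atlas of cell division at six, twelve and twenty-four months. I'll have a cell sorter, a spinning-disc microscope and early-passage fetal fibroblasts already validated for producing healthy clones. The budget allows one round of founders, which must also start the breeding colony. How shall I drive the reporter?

Anyone's first fear would be donor cells that won't clone, but these are validated.

What gives me pause is that I'll choose an expression level after days in culture, and the animal must bear it for years. If the tagged molecule does real work in the cell, too much may cause trouble long after I've made my choice. Mine packages DNA. Sorting for the most brilliant nuclei might spend our only founders on pigs that miss even the first time point.

CAG is out, then. With H2B-eGFP, it can give sound fibroblasts and lively piglets, followed by severe neurodegeneration at three to five months. Overexpression is the likely reason, but nobody knows a safe limit that I could screen against.

I'll use Cas9 to put IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving actin's coding sequence, stop codon and polyadenylation signal. That gives about half the light, which is plenty, and healthy breeders. The donor will be circular and promoterless, with 1 kb arms. Around day four I'll sort the roughly 2% positives, then check single-cell colonies for both junctions and a wild-type allele. I'll clone evenly labelled heterozygotes, and log their gait well past five months before the colony grows.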